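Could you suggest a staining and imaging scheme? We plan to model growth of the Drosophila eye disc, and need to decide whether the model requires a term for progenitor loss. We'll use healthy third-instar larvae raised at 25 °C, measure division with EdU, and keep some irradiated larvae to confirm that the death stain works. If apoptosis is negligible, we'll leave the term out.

You would be turning "nothing seen" into a zero, on the authority of a control in which the event was forced. Forced events can be easy to see with a method that misses the unforced kind, so that control cannot tell you what a blank is worth.

In eye discs, the familiar anti-cleaved Caspase-3 antibody can detect induced death well and still show almost nothing in healthy tissue where cells are dying. Your model would then omit a real loss, and fitting would push the error into other parameters.

Test anti-cleaved Dcp-1 (Asp216) on your healthy discs, beginning at 1:200, alongside siblings stained for Caspase-3. It may expose a band of apoptotic progenitors immediately anterior to the furrow. Results differ between laboratories without explanation, so a missing band proves neither failed staining nor absent death.

Counterstain with phalloidin, collect confocal stacks and outline the anterior eye field on maximum projections. Divide positive pixels by total pixels there, holding settings and threshold constant. This gives labeled area, so don't enter it as deaths per hour. If neither marker shows much, run the model both with and without the loss term.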